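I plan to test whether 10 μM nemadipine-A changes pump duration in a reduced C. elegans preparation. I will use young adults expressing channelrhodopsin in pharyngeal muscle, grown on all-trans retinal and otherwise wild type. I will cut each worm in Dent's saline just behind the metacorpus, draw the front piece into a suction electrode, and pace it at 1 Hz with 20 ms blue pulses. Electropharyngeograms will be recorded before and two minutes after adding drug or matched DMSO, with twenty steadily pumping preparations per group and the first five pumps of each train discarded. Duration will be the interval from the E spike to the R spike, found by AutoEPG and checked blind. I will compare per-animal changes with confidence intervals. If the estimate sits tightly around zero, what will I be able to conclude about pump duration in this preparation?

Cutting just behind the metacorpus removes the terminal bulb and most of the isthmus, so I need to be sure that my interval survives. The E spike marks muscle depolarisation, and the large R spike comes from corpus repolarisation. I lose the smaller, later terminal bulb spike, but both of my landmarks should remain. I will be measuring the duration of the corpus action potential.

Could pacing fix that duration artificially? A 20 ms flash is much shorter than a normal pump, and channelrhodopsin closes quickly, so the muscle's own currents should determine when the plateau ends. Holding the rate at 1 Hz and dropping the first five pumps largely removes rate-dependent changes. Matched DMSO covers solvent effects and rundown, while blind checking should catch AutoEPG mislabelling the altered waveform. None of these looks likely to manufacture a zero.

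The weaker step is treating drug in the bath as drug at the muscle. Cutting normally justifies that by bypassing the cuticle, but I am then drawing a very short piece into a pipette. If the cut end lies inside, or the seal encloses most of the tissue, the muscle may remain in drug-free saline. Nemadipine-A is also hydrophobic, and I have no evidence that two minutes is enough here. I can keep the cut end in the bath and state the exposure in my conclusion, which is all that a claim about this treatment needs.

Could the pump change after my measurement has stopped? That would be a real worry in a whole pharynx, where the terminal bulb repolarises after R and could stay contracted for longer without moving either landmark. Labs disagree on whether such effects get missed, so anyone using whole pharynxes should check the later spike or film the grinder. My pieces have no terminal bulb and no grinder. The corpus does the pumping, and its repolarisation ends the pump, so E to R covers the event that I want to time.

I will go ahead as planned. If the confidence interval for drug minus DMSO sits tightly around zero, I will conclude that two minutes in 10 μM nemadipine-A leaves pump duration essentially unchanged in this preparation at 1 Hz, within the limits of that interval.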